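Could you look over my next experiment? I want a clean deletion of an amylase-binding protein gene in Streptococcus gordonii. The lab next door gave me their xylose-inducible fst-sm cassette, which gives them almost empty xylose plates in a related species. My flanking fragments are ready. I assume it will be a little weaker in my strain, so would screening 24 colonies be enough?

It may not select at all, so sequence the cassette first, especially xylR. In S. gordonii, XylR(A7T) cuts colony counts roughly a thousandfold, while XylR(A7S) does almost nothing, even though both can work equally well in a relative. Start with A7T. Few strains have been checked, so compare it with your neighbors' version, if different, at your own locus. Plate several insertion clones with and without 1% xylose, and divide uninduced by induced CFU/mL. Proceed at 1,000 or more with normal uninduced growth. Near one, change the variant instead of picking more colonies.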